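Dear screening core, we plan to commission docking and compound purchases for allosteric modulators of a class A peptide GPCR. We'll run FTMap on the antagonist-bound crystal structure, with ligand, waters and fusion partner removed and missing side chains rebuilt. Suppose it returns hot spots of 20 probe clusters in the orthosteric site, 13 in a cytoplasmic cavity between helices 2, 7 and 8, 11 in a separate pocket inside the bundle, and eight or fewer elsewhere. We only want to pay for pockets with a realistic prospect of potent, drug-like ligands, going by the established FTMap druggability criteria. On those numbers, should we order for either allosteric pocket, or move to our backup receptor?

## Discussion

The established criteria call for a primary hot spot of at least 16 probe clusters, with 13 to 15 counting as borderline, plus nearby secondary hot spots. Read literally, they make the cytoplasmic cavity marginal and reject the internal pocket. The issue is whether these counts are comparable with those behind the thresholds.

Preparation artifacts seem a small concern, since side chains were rebuilt and fusion partners usually join helices 5 and 6 or the amino terminus, away from the cavity in question. The missing membrane mainly distorts lipid-facing sites, which neither candidate appears to be. The inactive conformation could understate pockets for positive modulators, but suits a search for negative ones.

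Competition for probes matters more. FTMap retains only a few of the best clusters for each probe type, so every site draws on a fixed total of roughly a hundred. The thresholds came largely from the main binding sites of soluble proteins. Here, removing the antagonist opens a large cavity that takes 20 clusters, and possibly more through its secondary hot spots. Counts of 13 and 11 against that competition probably understate both allosteric pockets, and a backup receptor could score better merely by having a weaker orthosteric site.

There is also independent support for the cytoplasmic location. The region between helices 2, 7 and 8 binds potent, drug-like antagonists in CCR2, CCR9 and CXCR2, although that cannot guarantee success in another receptor.

These numbers therefore do not justify switching. The cytoplasmic cavity is fairly likely to be tractable and should be docked first, while the internal pocket remains a less certain but credible candidate. Before paying for compounds, remap with the orthosteric site masked, and order for either pocket that then shows a strong hot spot with neighbors close enough for one drug-sized molecule to span.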